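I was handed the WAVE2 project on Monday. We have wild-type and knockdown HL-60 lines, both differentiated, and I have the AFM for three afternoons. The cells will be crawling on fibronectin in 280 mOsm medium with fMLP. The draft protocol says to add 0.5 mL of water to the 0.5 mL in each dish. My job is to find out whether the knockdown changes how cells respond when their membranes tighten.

First I need a dose that actually raises tension. The draft gives 140 mOsm, which stimulated HL-60 cells can absorb with no detectable change in tether force or polarity. I could end up comparing two lines that never felt the intended stimulus. At 70 mOsm, I'd expect force to go from roughly 40 pN to nearly 60, and polarity to collapse. The evidence at 140 is thin, small or brief rises remain possible, and other labs disagree, so I'll check in our cells.

1. I'll pilot 140, 100 and 70 mOsm. Water added is V(C₀/C − 1), with starting volume V, starting osmolarity C₀ and target C. That means 0.5, 0.9 and 1.5 mL, each containing fMLP at the dish concentration.
2. I'll image first. If leading edges persist, the cells are probably still compensating.
3. I'll measure each cell before dilution and about five minutes after. I'll touch it with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, retract 10 µm and hold. The step at breakage gives the static force F.
4. I'll discard traces with several steps, which mean several tethers, and tethers lasting over 15 seconds, since actin polymerizes inside them.
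5. I'll calculate apparent tension as T = F²/(8π²B), assuming bending rigidity B stays at 2.7 × 10⁻¹⁹ J.
6. I'll adopt the mildest dose that reproducibly raises force within cells.

At that dose, wild-type cells should lose WAVE2 from the membrane and gain Akt S473 phosphorylation. I must also compare the lines before the shock, because different baselines can converge at 70 mOsm.

Heavy dilution disturbs more than tension, so I'll confirm any downstream finding with a 40% radial substrate stretch, which should roughly match 70 mOsm. Cells plated on a pre-stretched substrate will be my control.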